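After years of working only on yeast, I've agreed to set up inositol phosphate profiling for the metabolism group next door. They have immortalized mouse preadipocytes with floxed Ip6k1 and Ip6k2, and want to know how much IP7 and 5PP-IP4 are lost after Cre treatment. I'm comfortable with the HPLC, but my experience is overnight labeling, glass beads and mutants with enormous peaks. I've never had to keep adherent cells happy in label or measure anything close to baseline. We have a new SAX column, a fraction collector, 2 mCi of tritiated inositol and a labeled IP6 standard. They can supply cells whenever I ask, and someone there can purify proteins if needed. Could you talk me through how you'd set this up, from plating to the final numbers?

Start with a pilot on untreated cells to see whether both peaks are measurable. Seed 6 cm dishes sparsely in 3 mL of inositol-free DMEM with 10% dialyzed serum and 20 µCi/mL label. Label for four days, refeeding with label on day two and finishing subconfluent. That costs 120 µCi per dish, so you have about 16 dishes. Check growth without label first, adding 5 to 10 µM inositol if needed.

Rinse with cold PBS and extract on ice for 15 minutes in 0.5 mL of 1 M perchloric acid with EDTA and unlabeled IP6 carrier. You won't need beads. Neutralize with potassium carbonate and keep the residue for lipid counts. Locate IP6 with your standard, flatten your gradient from IP5 onward, and count half-minute fractions for five to ten minutes in salt-tolerant scintillant. Integrate 5PP-IP4 separately from the earlier minor peak of I(2,3,4,5,6)P5 or its enantiomer, which can rise after IP6K loss and mask the fall. To mark that peak, incubate labeled IP6 with IP6K1 and ADP.

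Then compare three independent Cre and control vector pairs, confirming deletion and checking for Ip6k3 expression before labeling. The 5PP-IP4 peak may fall strongly, but an unidentified co-eluting species can make complete loss look partial. To measure that remnant in your cells, have your neighbors purify DIPP1 and run mock and digested halves of each extract. Labeled yeast ipk1Δ extract provides a handy PP-IP4 marker and digestion control.

Subtract local background and report DIPP-sensitive counts relative to lipids and to each precursor. If the pilot gives under a few hundred counts per minute per peak, use fewer, larger dishes.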